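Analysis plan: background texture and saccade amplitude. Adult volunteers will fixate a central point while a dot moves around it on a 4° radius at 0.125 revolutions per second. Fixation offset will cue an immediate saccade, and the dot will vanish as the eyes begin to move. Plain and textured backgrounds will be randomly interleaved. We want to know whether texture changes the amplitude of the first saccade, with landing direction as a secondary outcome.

Target speed determines whether amplitude needs special treatment. Saccades to revolving targets land increasingly far inside the orbit as speed rises, losing about a quarter of their amplitude at 0.5 revolutions per second on a 12° radius. Experiments with such motion should pilot a ceiling near 20°/s against stationary trials.

Here the linear speed is 2π × 4 × 0.125, or about 3°/s. Gain at this slow drift is close to its stationary value, so amplitude will be analysed in the ordinary way, without a speed correction or a search for a ceiling.

We will take the first saccade after the cue, excluding trials with blinks, tracking loss or anticipatory responses. Short saccades will be retained. Gain will be calculated as amplitude divided by 4° and averaged for each volunteer and background. Direction will be summarised separately, as the signed polar angle between the landing point and the dot at saccade onset.

We will keep the planned speed and report the paired difference in gain between backgrounds, with its 95% confidence interval.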